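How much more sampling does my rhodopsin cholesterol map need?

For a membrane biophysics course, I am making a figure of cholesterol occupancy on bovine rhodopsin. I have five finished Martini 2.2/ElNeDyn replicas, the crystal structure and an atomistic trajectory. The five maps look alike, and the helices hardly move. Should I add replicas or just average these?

Best answer: Before doing either, look at where the groove side chains point. Matching maps show reproducibility, but all five could contain a ring that has left the core for the membrane. The backbone network does not prevent this. It is known from a single transporter residue position, so treat it as something to test in rhodopsin.

Measure the separation between each bulky side chain's outer bead and a backbone bead in the core. Compare it with your crystal structure and atomistic trajectory, both mapped to beads. For any residue that settles outward only in Martini, sort the frames into native and flipped sets and calculate occupancy in each. Your average is p = f·p_native + (1 − f)·p_flipped, with f the native fraction.

If the two occupancies differ, or native frames are too rare to judge, rerun from the native orientation with that separation restrained for the entire simulation. Adjust the stiffness to match the atomistic orientation, never to improve the map. Show both versions, and check that remote grooves are essentially unchanged.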